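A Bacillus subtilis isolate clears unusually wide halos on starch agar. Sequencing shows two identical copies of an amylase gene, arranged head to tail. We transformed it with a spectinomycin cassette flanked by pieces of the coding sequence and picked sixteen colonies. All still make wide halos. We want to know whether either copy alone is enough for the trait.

Each recovered clone carries the cassette in copy two with some probability q. Identical sequence does not make q one half, and it may be zero. All n independent clones miss that copy with probability (1 − q)^n, which approaches one as q shrinks. Sixteen unchanged halos are therefore possible even if copy two alone drives the trait. Before concluding redundancy, map every insertion by PCR anchored outside the duplication for copy one and across the junction for copy two. If one knockout is missing, try position-specific targeting, or assess that copy indirectly with a promoter reporter.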